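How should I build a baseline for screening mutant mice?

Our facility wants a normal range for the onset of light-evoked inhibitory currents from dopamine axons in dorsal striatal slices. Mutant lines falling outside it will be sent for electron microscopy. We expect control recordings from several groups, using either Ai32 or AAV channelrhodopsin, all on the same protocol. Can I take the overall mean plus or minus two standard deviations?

Best answer: Build two ranges, one for Ai32 and one for AAV. Onset is later with the reporter allele even on an identical protocol. A combined range would be widened by that offset, letting abnormal lines slip through, and a mostly viral baseline could flag healthy Ai32 lines as slow. Less channelrhodopsin in the reporter is the favoured explanation, but changes in terminal excitability or release could also account for it.

Measure flash-to-current onset on each sweep, average within each cell, and calculate your limits within each route, allowing for cells that share a mouse. Score every mutant against the corresponding controls.

Keep each cell's standard deviation across sweeps as a separate jitter score. It is low with either route in dorsal striatum, which doesn't make the means interchangeable, since a uniform shift leaves it untouched. If you later ask whether a slow line has an indirect connection, use a known direct input from that same route as the benchmark.

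Send a line for microscopy on timing grounds only when it departs from its own route's baseline.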